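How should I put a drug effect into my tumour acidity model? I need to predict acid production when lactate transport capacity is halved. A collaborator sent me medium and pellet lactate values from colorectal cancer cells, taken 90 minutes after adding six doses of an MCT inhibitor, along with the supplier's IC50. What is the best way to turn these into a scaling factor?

Most people would convert dose to fractional inhibition using the IC50 and fit output against that. Your model could then treat a temporary dip as permanent. Lactate accumulates behind a partial block and drives efflux back up, so halving permeability may barely change steady production. A lasting drop can mislead too, because slight cytoplasmic acidification from the drug or spent medium slows glycolysis directly. Pellet lactate cannot distinguish these cases.

Ask for three measurements at each dose:

1. Track intracellular pH (pHi) with a calibrated ratiometric dye.
2. Follow output for about 16 hours in strongly buffered medium, taking the slope after any lag.
3. Load cells with 30 mM lactate, then withdraw it rapidly, keeping drug present. Permeability is the initial rate of pHi rise times intrinsic buffering capacity, divided by [H⁺]in[lactate]in. Estimate that lactate as 30 mM × 10^(pHi − loading pH).

Read your factor from relative flux at half permeability and unchanged pHi, and model pH dependence separately.

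Check this in your line, since labs disagree. Compensation can be nearly complete in pancreatic cancer cells, but output may remain reduced in breast cancer and osteosarcoma cells, and lactate itself restrains mouse T-cell glycolysis.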